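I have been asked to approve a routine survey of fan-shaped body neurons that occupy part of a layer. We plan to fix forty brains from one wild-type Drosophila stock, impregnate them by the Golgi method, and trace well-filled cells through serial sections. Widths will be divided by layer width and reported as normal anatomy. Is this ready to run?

One stock, one labelling method and a claim about natural shape make me pause, because a label can remodel whatever it marks. The dye SiR-actin can deform living cells, probably by stabilising their actin. Closer to home, a split-GAL4 line can apparently shorten the arbors it displays, so that brain after brain repeats an abnormal outline.

For that to happen, though, the labelling system must be present while the neuron can still grow or retract. These flies carry no driver, and the silver arrives after fixation. Nothing used to reveal the cells can have influenced their growth.

I will approve the plan as written, with no additional driver comparisons. We can trace the well-filled cells and report their fractional widths.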